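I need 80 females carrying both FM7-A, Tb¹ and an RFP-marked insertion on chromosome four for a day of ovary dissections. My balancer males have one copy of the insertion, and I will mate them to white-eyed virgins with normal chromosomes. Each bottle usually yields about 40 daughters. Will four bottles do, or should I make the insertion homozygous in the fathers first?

The usual approach is to expect half from heterozygous fathers or all from homozygous ones, but that assumes the balancer is a single chromosome. FM7-A is an X;4 translocation. Your males' RFP-negative fourth holds their essential X tip and the balancer's rDNA, so homozygous fathers would die. RFP daughters normally lack that chromosome too, and live with one X tip.

If any X balancer will serve, rebuild with FM7c and then make the insertion homozygous. This also keeps an X-tip deficiency out of your ovary samples.

Otherwise, plan on 80/p daughters, where p = tv/(tv + 1 − t), t is the RFP share of balancer-bearing sperm, and v is the relative survival of RFP daughters. With each set to 0.5, you need 240 daughters, or six bottles.

That could be far too few. Survival is only roughly known, and t is unmeasured and might be low if the hidden piece segregates from the Y. Count RFP among daughters alone in a pilot, and use the lower confidence limit as p before booking dissections.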